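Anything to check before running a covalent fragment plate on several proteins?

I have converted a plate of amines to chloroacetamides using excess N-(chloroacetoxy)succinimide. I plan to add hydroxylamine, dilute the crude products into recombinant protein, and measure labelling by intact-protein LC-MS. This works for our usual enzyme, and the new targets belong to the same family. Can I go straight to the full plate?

You could write off a perfectly screenable target. Hydroxylamine carried over from the quench can erase a protein's MS signal, and relatives are no guide: OTUD7B is sensitive although OTUD7A is tolerant. First incubate each target under assay conditions with DMSO, hydroxylamine alone, and quenched and unquenched amine-free reaction mixtures. Compare absolute signal and adducts. Wherever hydroxylamine depresses the signal, skip the quench, provided the unquenched blank leaves the protein mostly unmodified. Keep reagent-only wells on the plate, reject compounds that label more than once, and confirm hits with purified material.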